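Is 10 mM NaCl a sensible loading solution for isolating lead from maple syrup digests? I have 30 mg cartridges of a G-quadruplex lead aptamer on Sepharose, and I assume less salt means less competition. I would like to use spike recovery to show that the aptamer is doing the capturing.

Control DNA also catches lead in that solution, so recovery won't show it. Switch to plain 5 mM MgCl₂, pH 6.0, chilled to 4 °C for conditioning, loading and five 1 mL rinses. Magnesium may block nonspecific sites or may steady the aptamer's fold. Release the lead at room temperature with three 250 µL additions of 1 mM EDTA, each left for seven minutes. Copper will come along. Run spiked and unspiked digest on poly-T too, and credit the aptamer if it recovers about 70–80% while cadmium, cobalt and control lead stay under roughly 15%.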